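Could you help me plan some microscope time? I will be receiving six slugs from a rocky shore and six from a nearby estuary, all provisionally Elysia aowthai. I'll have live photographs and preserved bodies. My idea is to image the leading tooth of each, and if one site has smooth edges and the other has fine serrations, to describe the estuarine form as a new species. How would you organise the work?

You could end up naming a species for a difference that exists inside one slug. In E. aowthai, a radula can carry smooth and finely denticulate teeth together. The leading, active tooth may look smooth despite denticles on an older one, though the evidence for that arrangement is slight. How your two populations behave needs checking, so treat both as follows.

1. Dry and gold-coat the radulae, and view them by scanning electron microscopy at 15 kV. Light microscopy can miss these denticles.
2. Save an overview of each, and number the teeth from the active one.
3. Set the active edge against the edges in the descending limb. Report any mixture, with images and positions of both states.
4. Where those are all smooth, inspect every visible edge that is clean and unbroken in both limbs before accepting that score. State what you covered.

Even if the sites differ in denticulation, propose a new species only if comparison of DNA, tooth tips, pericardium and dorsal sinuses supports the split.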